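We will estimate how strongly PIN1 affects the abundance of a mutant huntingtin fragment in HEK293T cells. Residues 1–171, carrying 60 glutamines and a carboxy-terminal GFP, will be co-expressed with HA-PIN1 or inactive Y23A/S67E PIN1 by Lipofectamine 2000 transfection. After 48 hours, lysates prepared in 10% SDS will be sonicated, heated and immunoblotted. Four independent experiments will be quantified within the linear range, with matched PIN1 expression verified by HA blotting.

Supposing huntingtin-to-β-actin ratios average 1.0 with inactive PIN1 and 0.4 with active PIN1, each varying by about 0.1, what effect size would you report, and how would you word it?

Imagine that we publish this drop and it proves misleading, although actin, HA and linearity all looked fine. Which step could we have missed?

The first candidate is between the lysate and the gel. Mature polyglutamine aggregates can survive hot SDS and stay in the well, so PIN1 might move huntingtin out of our band without removing it from the cell. To explain the whole result, it would have to divert an extra 60% of the control's soluble pool into resistant material. That would be a dramatic increase in aggregation for a 171-residue, 60-glutamine fragment, which aggregates less readily than very short, highly expanded fragments. Our harsh lysis also recovers loosely aggregated protein. Diversion is unlikely to dominate, and a look at the GFP inclusions and stacking gel should expose a shift that large.

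Next, could PIN1 be acting on GFP? It recognises phosphorylated serine or threonine followed by proline, and GFP is a compact, stable protein that is not a recognised target. It would have to destabilise the tag enough to remove over half the fusion, which is implausible.

Lastly, actin cannot see plasmid delivery or transcription. A 2.5-fold delivery difference recurring in four experiments is hard to reconcile with matched HA signals from co-transfected plasmids. PIN1 could alter synthesis of the fragment, but that would still be a change in abundance. It only stops us from claiming faster degradation.

We would report a ratio of 0.4, meaning a 60% reduction. If 0.1 is the standard deviation, a rough 95% confidence interval is 47–73%, to be recalculated from the paired data. We would write: "Active PIN1 reduced SDS-soluble Htt(1–171)-60Q-GFP, normalised to β-actin, by about 60% relative to PIN1 Y23A/S67E at 48 hours in HEK293T cells (four independent experiments)."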